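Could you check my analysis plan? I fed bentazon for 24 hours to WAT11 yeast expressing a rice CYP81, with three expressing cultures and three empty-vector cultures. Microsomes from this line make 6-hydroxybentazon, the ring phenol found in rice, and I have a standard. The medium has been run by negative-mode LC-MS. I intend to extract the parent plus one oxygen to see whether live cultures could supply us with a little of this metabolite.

Your plan is sound. Extract bentazon at m/z 239.050 and hydroxybentazon at 255.045. Match the product's retention time and fragments to your standard, and require it to exceed the empty-vector background across replicates. Then estimate the yield from a calibration curve prepared in spent control medium.

A search for one added oxygen can mislead when the enzyme hydroxylates an aryl methyl group. That makes a primary alcohol, which a day-old culture can convert entirely to the carboxylic acid despite yeast's aldehyde reductases. With pinoxaden and CYP81s, for instance, the acid is the product to expect. Your product is a phenol, so it cannot follow that route. You have no reason to add an acid search or repeat the feeding with earlier samples.

If the peak is absent, conclude only that these cultures are a poor source. Whole cells and microsomes can each miss activity that the other reveals, and your microsomes have already established that the enzyme accepts bentazon. If the yield is useful, go ahead and scale up.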